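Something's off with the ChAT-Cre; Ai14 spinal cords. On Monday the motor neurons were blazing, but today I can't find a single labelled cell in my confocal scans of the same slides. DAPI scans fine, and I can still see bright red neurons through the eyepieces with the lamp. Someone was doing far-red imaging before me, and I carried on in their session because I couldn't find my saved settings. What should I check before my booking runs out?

You're most likely still scanning with the previous user's far-red settings. Bright red neurons through the eyepieces mean the tdTomato is fine, but a 633 or 640 nm laser will barely excite it.

The fastest fix is to open one of Monday's original image files and reload its settings, using Reuse in ZEN, Apply in LAS X, or your system's equivalent. Save any unsaved images from the previous user first. If that isn't possible or doesn't work, centre a bright neuron by eye, switch back to live scanning, and check these in order:

1. Make sure the 561 nm laser (or 543, 552 or 555 nm) is powered on and selected for that channel. It may have been left off and need a few minutes to warm up. Start around 1 to 2% power, or higher for a 543 nm laser.
2. Set detection to about 570 to 630 nm, since a far-red window misses most of the signal. A tdTomato, DsRed or Alexa 568 preset will do.
3. Check that the main dichroic matches that laser, and that the detector and track are enabled.
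4. Set the pinhole to 1 Airy unit, offset to zero, and gain to about 600 to 700 V on a conventional PMT. Autoscale the display and make sure the channel isn't hidden.
5. If it's still black, scan with only that laser and the transmitted light detector. A tissue image means the laser is arriving and the problem is in detection. No image suggests a laser or shutter fault, so call the facility staff.

If the laser is down, 514 nm or even 488 nm usually excites Ai14 well enough to get images today, though you shouldn't compare their intensities with Monday's.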